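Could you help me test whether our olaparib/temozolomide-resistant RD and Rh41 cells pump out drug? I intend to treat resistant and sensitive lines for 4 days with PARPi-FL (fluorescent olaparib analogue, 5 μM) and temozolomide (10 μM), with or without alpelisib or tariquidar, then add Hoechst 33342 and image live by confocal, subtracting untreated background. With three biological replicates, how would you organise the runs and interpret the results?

If this misled you despite clean controls, my first suspect would be the four-day incubation. Sensitive cells, and resistant cells resensitised by an inhibitor, may arrest, swell or die, changing their fluorescence in ways untreated background cannot reveal. Some damage is likely, but measuring mean intensity in intact cells should keep it from mimicking a severalfold difference. A parallel one-to-two-hour loading would check this.

Resistant nuclei could also be dim because they contain less PARP1. However, that alone would not produce selective rescue by tariquidar, so your design largely covers it. The fluorescent tag could alter transport too, although olaparib is itself an ABCB1 substrate, making a wholly tag-specific result unlikely.

I would go ahead. On each of three independent days, run each resistant line beside its parent with vehicle, alpelisib and tariquidar, including probe-free wells. Keep probe and inhibitors present during Hoechst staining, stagger wells to equalise timing, and fix unsaturated imaging settings. Hoechst is also pumped out, so check that segmentation captures dim nuclei. Exclude dead cells with a far-red stain, and compare background-subtracted nuclear intensities using one summary per condition per run.

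Lower signal in resistant cells, restored by tariquidar with little parental change, supports efflux through ABCB1 or ABCG2. Alpelisib rescue at four days but not acutely suggests PI3Kα sustains transporter expression, which you could confirm by immunoblot. Dimness without rescue points towards reduced PARP1 or another transporter. None of these outcomes establishes temozolomide efflux.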